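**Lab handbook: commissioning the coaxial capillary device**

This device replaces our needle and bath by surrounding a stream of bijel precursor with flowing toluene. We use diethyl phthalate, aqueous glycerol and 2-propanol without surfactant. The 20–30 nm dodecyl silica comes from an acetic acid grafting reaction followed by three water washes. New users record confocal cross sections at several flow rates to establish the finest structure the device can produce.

A quick flow sweep would blame the device for coarse pores that come from the particles. The washed silica is still near pH 3, and bringing it to pH 7–8 in water can give domains about a tenth as wide. Prepare it as follows before judging any flow setting.

1. **Dose and graft the silane.** Multiply target fraction, silica mass, specific area and silanol density, then divide by Avogadro's number, using consistent units. For 140 m²/g and 4 silanols/nm², 13% needs 0.12 mmol/g. React in ethanol, water and acetic acid at 70 °C to set wettability.

2. **Spin down and resuspend in water three times.** This removes most of the reaction liquid, although acidity remains.

3. **Titrate to pH 7–8 with 0.1 M NaOH.** This step matters most, because its effect on charge survives the move into alcohol. Follow the meter, as silica dissolves above pH 10. Leaving particles acidic to speed adsorption actually gives coarser domains, and contact angles will give little warning.

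4. **Spin down and resuspend in 2-propanol twice.** Finish at 30–40 wt% to allow for dilution. Check for near-primary particle size to exclude aggregation, and for slightly more negative mobility than unadjusted silica to confirm charging.

5. **Mix and extrude the precursor.** Use 16 wt% particles in approximately 43% 2-propanol, 21% diethyl phthalate and 36% aqueous glycerol (30 wt%) by volume. This near-critical mixture favors continuous channels.

6. **Screen pH against coverage at fixed flow.** Their best values are linked, so build a small grid around 13% at pH 8 and 17% at pH 7. Repeat it for new liquids, since the mechanism is unknown and more charge may not always help.

7. **Image from the axis outward.** A fine skin can conceal a coarse interior or water cavities. Plain hexane can break up fibers, so for imaging only, use hexane with 5 vol% pentanol, saturated with cetyltrimethylammonium bromide.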